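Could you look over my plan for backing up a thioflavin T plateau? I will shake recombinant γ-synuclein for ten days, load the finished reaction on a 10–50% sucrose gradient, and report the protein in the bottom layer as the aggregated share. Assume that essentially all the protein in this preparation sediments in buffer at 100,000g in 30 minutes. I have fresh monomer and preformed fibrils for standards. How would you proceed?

Load the whole reaction on the gradient as you intend. The bottom layer misleads when it also collects oligomers that resist pelleting, as happens with γ-synuclein I38/E110 at pH 7.5 and low salt. Such samples need pelleting first, followed by a gradient of the supernatant. On your assumption, however, virtually everything pellets, leaving no appreciable soluble pool to swell that layer. Run your two standards alongside, measure every fraction, and compare recovery with the load. Then report the 50% layer's share of the recovered protein as your aggregate yield.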